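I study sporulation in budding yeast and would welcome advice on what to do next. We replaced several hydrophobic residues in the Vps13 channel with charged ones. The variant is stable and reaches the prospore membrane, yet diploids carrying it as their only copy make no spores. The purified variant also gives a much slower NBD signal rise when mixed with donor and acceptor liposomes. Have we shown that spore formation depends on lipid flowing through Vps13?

You have shown that these residues do something beyond targeting. However, a bridge must grip two membranes before lipid can cross. A variant that grips only one could localise correctly, give a slow NBD trace and fail to support sporulation.

Such defects have been described for transfer mutants of the related protein ATG2A, though only briefly, in vitro and without quantification. Whether your variant shares them needs a direct test.

Immobilise unlabelled membranes on beads, add fluorescent liposomes, and measure capture across a dilution series of each protein. Compare them below saturation, where weak binding shows most clearly. Run beads without Vps13 as well, particularly if you use native vesicles, which can bind liposomes unaided. Then repeat the NBD assay with the same lipid mixture, vesicle diameter and binding partners.

Normal capture with poor transfer would support your proposal. With reduced capture, or until you have measured it, report that the sporulation defect could reflect lost transfer, lost tethering or both. Reduced capture would not mean that lipid flow is dispensable.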